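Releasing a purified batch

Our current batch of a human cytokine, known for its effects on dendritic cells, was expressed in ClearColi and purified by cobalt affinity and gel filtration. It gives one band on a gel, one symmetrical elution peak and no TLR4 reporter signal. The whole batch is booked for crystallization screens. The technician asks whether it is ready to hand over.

This batch is going into crystallization drops, where no immune cells can respond to trace bacterial ligands.

1. Release it without further cleanup. Polymyxin B resin and a check on CD14-rich monocytic reporters are needed when ClearColi protein will meet human innate immune cells, which can react even to TLR4-negative material. Structural work needs neither.
2. Concentrate it, spin out aggregates and remeasure the concentration, because reproducible drops require a known amount of soluble protein.
3. Set up the screens as usual, since the gel and elution profile support proceeding.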